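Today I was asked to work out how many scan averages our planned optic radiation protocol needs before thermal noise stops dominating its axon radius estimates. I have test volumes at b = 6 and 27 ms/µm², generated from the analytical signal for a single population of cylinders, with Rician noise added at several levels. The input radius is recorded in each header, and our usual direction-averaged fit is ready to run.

The essential step is to compare fitted radii with the input at each noise level. With real tissue I would also compare spherical-mean and spherical-variance radii, since glial processes can inflate both while leaving them repeatable. These volumes come from one cylinder population, so no such signal exists in them. I'll run our ordinary fit with a Rician likelihood, calculate bias and scatter, and find the lowest SNR that meets our tolerance. The number of averages is then roughly the square of that SNR divided by the square of single-scan SNR.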